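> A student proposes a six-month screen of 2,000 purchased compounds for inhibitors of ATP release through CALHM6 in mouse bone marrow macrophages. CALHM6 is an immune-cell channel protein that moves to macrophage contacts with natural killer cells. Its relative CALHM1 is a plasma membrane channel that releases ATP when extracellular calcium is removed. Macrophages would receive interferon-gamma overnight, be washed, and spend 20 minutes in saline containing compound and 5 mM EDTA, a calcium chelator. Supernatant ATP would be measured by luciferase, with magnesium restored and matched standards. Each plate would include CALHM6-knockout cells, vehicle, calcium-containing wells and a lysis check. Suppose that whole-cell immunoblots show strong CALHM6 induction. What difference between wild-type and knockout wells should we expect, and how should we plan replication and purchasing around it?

The tempting prediction is that wild-type cells release much more ATP than knockouts once calcium is removed. I want to see what that rests on. EDTA would starve luciferase of magnesium, but magnesium is restored and the standards are matched. It could damage cells, but there is a lysis check. Low calcium can open connexin hemichannels, although the knockout wells would expose that background.

Those controls make a difference interpretable, but what would produce one? CALHM6 must be in the plasma membrane, open without calcium, and pass ATP. All of that is borrowed from CALHM1. The immunoblot shows that the protein is made, but a whole-cell lysate says nothing about where it sits.

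The one stated fact about location is that CALHM6 moves to contacts with natural killer cells. It might slide there along the surface, or it might be delivered from an internal compartment. These wells contain no natural killer cells. If delivery needs contact, interferon could fill the macrophages with channels that neither sense the chelator nor have access to the supernatant. That is an inference, but it seems a serious risk, and even surface channels need not share their relative's gating.

I therefore expect little or no difference between wild-type and knockout wells, with any EDTA-evoked release appearing in both. I think that is more likely than a usable window, though I am not certain. More replicates cannot rescue an absent signal, and a screen would then find inhibitors of other release routes or of luciferase.

I would buy no compounds yet. I would run the exact assay without compounds on three independent pairs of wild-type and knockout marrow preparations, treating mice as the replicates and comparing the EDTA-evoked increase between genotypes. Alongside it, I would measure surface CALHM6 by biotinylating intact cells, to distinguish failed delivery from failed opening. Only a large, reproducible genotype difference without lysis would justify purchasing, and its variance would set the screen's replication. If the genotypes match, the six months should not go to this assay.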